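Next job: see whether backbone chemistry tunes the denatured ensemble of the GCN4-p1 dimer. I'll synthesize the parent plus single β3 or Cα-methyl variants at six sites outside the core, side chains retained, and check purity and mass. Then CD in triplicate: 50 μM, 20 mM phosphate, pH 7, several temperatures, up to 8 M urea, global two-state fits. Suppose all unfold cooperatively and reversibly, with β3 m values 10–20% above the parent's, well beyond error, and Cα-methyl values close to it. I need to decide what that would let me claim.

A urea m value scales approximately with the surface area newly exposed on unfolding. It reports a difference between two states, so a larger value means either a more exposed denatured ensemble or a folded state that buries more surface.

Could a change in the folded dimer explain this? A dimer of this size buries roughly 4,000–5,000 Å² on folding, so a 10–20% increase needs several hundred additional square ångströms. One extra backbone carbon per chain, outside the core and with the side chain retained, has no plausible way to bury that much. The likely distortions, such as a bulge or fraying, would expose surface and lower m, which is the opposite direction. Seeing the increase at six different sites also argues against a fortuitous packing contact.

I could therefore claim that the data support backbone tuning of the denatured ensemble: single β3 substitutions make it more solvent-exposed, consistent with disruption of residual helix or local contacts. The Cα-methyl variants show no detectable change in the surface exposed on unfolding, although they may still restrict local conformations and alter stability. Because m measures exposure, I'll describe the result in those terms without assigning chain dimensions.

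For the write-up, I'll plot each variant's m relative to the parent by site and residue class, with fitted uncertainties, and tabulate the folding free energies alongside.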